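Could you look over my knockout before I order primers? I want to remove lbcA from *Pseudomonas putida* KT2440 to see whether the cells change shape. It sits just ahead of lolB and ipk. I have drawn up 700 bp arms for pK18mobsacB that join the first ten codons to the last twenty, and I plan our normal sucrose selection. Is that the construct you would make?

Replace lbcA with an aacC1 gentamicin cassette pointing toward lolB, with its own promoter and no terminator, and never excise it. Your in-frame fusion could lower expression of lolB and ipk, both essential, leaving only wild-type survivors. In *P. aeruginosa*, this locus has yielded only to the forward cassette. That is thin evidence for KT2440, and promoter rescue is untested.

Spare lolB's translation start signals, add gentamicin to the sucrose plates, and verify loss of lbcA and vector. Before interpreting shape, measure both downstream transcripts and complement with lbcA alone.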